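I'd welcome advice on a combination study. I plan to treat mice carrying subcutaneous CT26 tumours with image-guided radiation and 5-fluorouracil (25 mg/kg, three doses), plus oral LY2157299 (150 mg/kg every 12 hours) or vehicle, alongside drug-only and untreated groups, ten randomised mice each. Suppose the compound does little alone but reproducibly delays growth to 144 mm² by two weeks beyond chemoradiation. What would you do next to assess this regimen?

A two-week delay is substantial for CT26. With a rough volume-doubling time of three to four days, it represents around four doublings, equivalent to some ten- to thirtyfold fewer regrowing cells if the regrowth rate is unchanged.

One concern is that LY2157299 clears within hours in mice, so twelve-hourly dosing may let TGF-β signalling recover between doses. Your dose is high, though, and incomplete coverage would limit the benefit without creating a false one. Another is that added toxicity could slow tumours through reduced feeding. A delay this long would probably require obvious, sustained weight loss. Your 5-fluorouracil dose is modest and the vehicle arm covers gavage stress, so stable weights would dispose of that explanation.

I would treat the benefit as real and next test whether it requires CD8 T cells. Radiation releases antigen and activates TGF-β, so relieving immune suppression would explain why the inhibitor does little alone. Repeat chemoradiation with inhibitor or vehicle, each with anti-CD8β or isotype control, starting depletion just before treatment and confirming that it persists through the expected delay. In satellite mice, measure tumour phospho-SMAD2 at peak and trough, and CD8 infiltration and AH1-specific responses about a week after irradiation.

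If depletion removes the extra delay, the benefit is CD8-dependent. If the delay persists, pursue direct radiosensitisation and stromal effects. Follow survival and complete regressions, rechallenge any cured mice, and collect heart valves at necropsy, since valve injury is a known liability of ALK5 inhibitors.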